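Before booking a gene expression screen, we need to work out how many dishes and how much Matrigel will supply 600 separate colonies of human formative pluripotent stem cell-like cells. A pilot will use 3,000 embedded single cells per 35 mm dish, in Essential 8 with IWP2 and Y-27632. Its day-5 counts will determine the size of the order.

Settle the seeding medium before sizing the order. With Y-27632 as their only protection, sparsely embedded cells die, so the pilot could lead you to buy far too much gel or abandon the screen.

1. Dissolve human serum albumin at 10 mg/mL in complete Essential 8, filter-sterilise, and add 10 µM Y-27632 and 2 µM IWP2. Albumin makes the main difference, bringing survival to about that with CloneR.
2. Pilot three dishes with this medium and three with albumin left out. The benefit varies from lab to lab, so the order should rest on your own counts.
3. Combine 100 µL of cell suspension with 100 µL of Matrigel per dish. Leave it at 37°C for 30–60 minutes so that it sets before you add 3 mL of medium.
4. Keep all supplements through day 5, then count, so that the pilot matches the production run.
5. Divide 600 by the mean colonies per dish and round up. Allow 100 µL of Matrigel for each dish, plus spare for pipetting losses.

Unless both groups do well, use albumin for production, and order the same Matrigel lot on the basis of the supplemented counts.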